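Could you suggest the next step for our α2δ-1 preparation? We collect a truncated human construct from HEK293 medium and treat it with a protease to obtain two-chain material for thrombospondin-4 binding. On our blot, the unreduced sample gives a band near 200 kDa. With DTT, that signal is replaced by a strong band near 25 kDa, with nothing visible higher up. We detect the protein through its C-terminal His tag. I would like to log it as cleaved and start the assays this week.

Go ahead as planned. Doubt arises when cleavage of this soluble protein is inferred from the large band slipping from about 200 to 180 kDa, which mostly uncleaved material also does. Your antibody follows the C-terminus, and reduction moves all the detectable signal to the position of free, tagged δ. You are therefore seeing the small chain leave.

Log the batch as predominantly cleaved and disulphide-linked, and file the blot with that entry. Keep reducing agents out of the assay buffer so that the chains stay joined, then run your thrombospondin-4 titration.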